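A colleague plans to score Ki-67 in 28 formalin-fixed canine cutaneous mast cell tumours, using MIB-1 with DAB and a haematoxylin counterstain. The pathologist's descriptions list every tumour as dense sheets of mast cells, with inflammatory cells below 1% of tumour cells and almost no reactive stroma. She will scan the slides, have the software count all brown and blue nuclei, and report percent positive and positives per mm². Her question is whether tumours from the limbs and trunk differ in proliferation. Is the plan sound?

Yes, the plan is sound, and she can count every positive nucleus.

The thing to consider in a review like this is whose nuclei will be brown. In canine mast cell tumours stained this way, some inflammatory and reactive stromal cells label along with the tumour. Granulocytes are typically weakly positive or unstained. Where such cells are plentiful, software that accepts any brown nucleus can overstate proliferation, and dividing by area leaves the false positives in the count. Scores from markedly inflamed tumours, meaning those with inflammatory cells above 10% of tumour cells, have to be flagged as unreliable unless the count is restricted to mast cells.

Her tumours, however, have under 1% inflammatory cells and almost no reactive stroma. The cells that could distort the score are nearly absent, so a count of brown nuclei is, for practical purposes, a count of labelled tumour cells. Reporting only the darkest nuclei would discard paler proliferating mast cells, and a second marker would add work for little gain.

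She should proceed as follows.

1. Outline each tumour, leaving out ulceration, adnexa, larger vessels and lymphoid follicles, so that the measured area represents tumour.
2. Enter the inflammation class, under 1%, beside each case so that readers can see what was scored.
3. Set nuclear detection and the threshold for positivity, and use the same settings for limb and trunk tumours.
4. Count all positive nuclei, whether weak, moderate or strong, together with the negative nuclei.
5. Calculate percent positive as 100 × positive nuclei ÷ all nuclei, and density as positive nuclei ÷ outlined area in mm².
6. Compare the two sites on these measures, with one value of each per tumour, keeping all 28 cases in the analysis.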